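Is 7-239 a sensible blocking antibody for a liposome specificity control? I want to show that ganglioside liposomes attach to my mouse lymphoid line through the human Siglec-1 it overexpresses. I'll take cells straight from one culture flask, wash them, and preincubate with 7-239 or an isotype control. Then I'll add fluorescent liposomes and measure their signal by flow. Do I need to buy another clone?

Your readout is liposome fluorescence on cells from a single untreated culture, and the antibody's only job is to block. Clone 7-239 does that on these cells with their surface sialic acids in place.

The choice of clone matters when people use its staining to compare receptor amounts across samples with different sialylation. Sialic acids hinder 7-239 on this kind of line, so neuraminidase brightens the stain in a way that resembles upregulation. For that comparison, 7D2 is the steadier reference. Your two arms share the same sialylation, and you aren't inferring abundance from antibody brightness.

Run the usual blocking control. Titrate 7-239 until inhibition levels off, use the isotype at the same concentration, and keep cell number, liposome dose and incubation conditions equal. Include cells without liposomes for background. After subtracting that background, calculate percent inhibition as 100 × (1 − signal with 7-239 / signal with isotype). A clear reduction supports binding through Siglec-1.

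Go ahead with the clone you have.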